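Leucine has six codons, and cell-free translation can divide them among different amino acids by using separately loaded transfer RNAs. When natural transfer RNAs are mixed with laboratory transcripts, however, the natural ones can invade the transcripts' codons. Their chemical modifications probably give them the edge at the ribosome.

E. coli engineered to make a sugar-bearing antibiotic has its own pathways that spend the sugar's precursor. Deleting them can raise production roughly tenfold, even when no unfinished, sugar-free antibiotic accumulates to signal a shortage. Why none accumulates is unknown. The common pattern is that one activity's success depends on what else uses its resources.

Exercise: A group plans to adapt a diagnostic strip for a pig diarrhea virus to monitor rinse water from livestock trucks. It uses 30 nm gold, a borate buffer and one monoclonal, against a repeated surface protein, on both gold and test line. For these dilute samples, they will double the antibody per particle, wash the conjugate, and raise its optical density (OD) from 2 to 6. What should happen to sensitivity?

Solution: Demand from one component is rising while the supply that it shares with another is shrinking. Under those conditions, the less favored component tends to lose out. Viral epitopes stand in for the codons or the precursor. The conjugate, like the natural transfer RNAs or the host pathways, takes a share, and the test line must manage with the remainder. Sensitivity could fall, and contaminated trucks be cleared.

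With a single monoclonal, either proposed increase can weaken the line, probably by covering capture sites. Washing removes only free antibody, and repeated epitopes are no guarantee. The direction is nevertheless uncertain, since results vary among labs: certain strips peak near OD 0.5, and others keep improving until background limits them at OD 4–6.

A full answer therefore calls for testing below the present settings as well as above. Combine loadings of 0.5, 1, 1.5 and 2 times the stabilizing minimum with OD 0.5, 1, 2, 4, 6 and 8, always in the same volume. Run weakly positive and virus-free rinse water at least twice each, and retain the stable combination with the strongest line and clean blanks.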